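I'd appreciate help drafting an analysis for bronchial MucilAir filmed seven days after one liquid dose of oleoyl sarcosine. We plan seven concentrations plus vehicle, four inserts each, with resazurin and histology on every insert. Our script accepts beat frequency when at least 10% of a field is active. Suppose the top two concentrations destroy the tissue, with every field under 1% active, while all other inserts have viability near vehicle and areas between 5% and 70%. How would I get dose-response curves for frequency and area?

With those results, you could use your script as it stands. An area check becomes misleading when a surfactant leaves tissue largely dead but still showing enough motion to pass, as can happen a day after oleoyl sarcosine. In the case you describe, every destroyed insert is far below 10%. All accepted frequencies would come from viable tissue, so you need no further exclusion rule.

Start by applying the threshold to each field. Where a field fails, enter its frequency as missing. Entering zero would claim a measurement you don't have and drag the curve downward.

Next, average the accepted frequencies within each insert. Average active area over all of that insert's fields, including those that failed the frequency check. A viable insert with only 5% active area shows ciliary impairment, and its area belongs in the results even though it may supply no frequency.

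Then express both insert means as percentages of the day-seven vehicle mean. Treat the four inserts as your replicates, because fields from one insert are not independent. Plot the individual values against log concentration, with vehicle shown alongside.

Fit active area across all seven concentrations, using a logistic curve if the points support that shape, and give the half-maximal concentration with its confidence interval. Mark the top two concentrations as destroyed tissue, so that readers can see where the loss of motion accompanies cell death.

Finally, fit frequency across the concentrations that supply accepted values, and state how many inserts contribute at each. If frequency changes too little to define a curve, report the change at each concentration without extrapolating an EC50. List frequency at the top two concentrations as not measurable, and keep your 10% rule unchanged.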